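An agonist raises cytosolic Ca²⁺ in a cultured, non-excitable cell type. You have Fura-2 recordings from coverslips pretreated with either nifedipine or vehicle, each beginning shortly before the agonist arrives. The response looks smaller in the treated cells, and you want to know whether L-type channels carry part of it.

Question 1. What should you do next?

Answer. Image fresh cells for two drug-free minutes, then throughout five to ten minutes of nifedipine alone, with matched vehicle runs. Precede this with a separate test for entry evoked by 50 mM KCl, replacing equimolar NaCl.

Question 2. Why are the existing recordings insufficient?

Answer. Limited evidence suggests that even 1 µM nifedipine raises Ca²⁺ in some non-excitable cells. An unseen rise can lift the baseline or drain stores, imitating block.

Question 3. What would implicate L-type channels?

Answer. Depolarisation must evoke entry, and a blocker that does nothing alone must reduce both that entry and the agonist response.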